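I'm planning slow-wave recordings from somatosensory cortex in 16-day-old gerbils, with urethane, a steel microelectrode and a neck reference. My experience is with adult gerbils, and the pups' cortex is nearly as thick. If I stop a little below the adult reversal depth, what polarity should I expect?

Your landmark was learned in one group and is being used in another. Rules moved like that tend to find what they were raised on. Vessel-tracing software can see a network of small vessels inside one wide one, possibly because the width is unfamiliar. Your adult experience predicts negative waves, but they may be positive, and you could mistake active periods for silent ones.

My evidence is from rat hindlimb cortex. At days 14–16, thickness is adult-like, but immature middle-layer currents leave the reversal at 750–900 µm instead of 400 µm. Gerbils may differ, so run a linear probe through the cortex in several pups. Find the 0.5–3 Hz power minimum, confirm the sign change, and choose your depth from that.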